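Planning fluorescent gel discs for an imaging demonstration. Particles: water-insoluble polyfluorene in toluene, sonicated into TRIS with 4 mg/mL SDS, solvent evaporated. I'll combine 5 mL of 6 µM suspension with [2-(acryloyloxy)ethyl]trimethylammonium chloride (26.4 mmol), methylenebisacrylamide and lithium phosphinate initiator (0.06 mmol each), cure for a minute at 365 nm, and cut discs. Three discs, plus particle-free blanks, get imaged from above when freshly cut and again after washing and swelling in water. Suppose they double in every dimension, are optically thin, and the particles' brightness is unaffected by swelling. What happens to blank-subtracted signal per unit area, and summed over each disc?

Signal per unit area should fall to about one quarter, while the signal summed over each disc stays about the same.

Doubling every dimension increases the volume eightfold, so particle concentration drops to one eighth. The camera looks through twice the thickness, and an optically thin disc contributes from its whole depth, leaving one quarter as many particles under each pixel. The face has four times the area, which restores the total.

This requires the particles to stay put although nothing bonds them to the network. Could they wash out? They would have to slip through the mesh, but sonicated particles like these are typically tens of nanometres across, and a gel cured from roughly 50% monomer should have a mesh of roughly ten nanometres even after swelling. Their anionic SDS coating also favours sticking to the cationic network, and polyfluorene cannot leave by dissolving in water. Losses should be limited to a little from the surfaces.

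Use identical illumination and exposure, and keep the whole swollen disc in frame.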